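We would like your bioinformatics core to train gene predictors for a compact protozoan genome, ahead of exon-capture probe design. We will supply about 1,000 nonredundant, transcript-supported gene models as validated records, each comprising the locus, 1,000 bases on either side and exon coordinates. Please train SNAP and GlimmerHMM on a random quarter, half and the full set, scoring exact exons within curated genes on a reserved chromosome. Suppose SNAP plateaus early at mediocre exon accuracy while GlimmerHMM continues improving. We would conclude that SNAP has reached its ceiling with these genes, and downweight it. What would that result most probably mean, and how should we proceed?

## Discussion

A flat learning curve usually suggests that a model has learned all it can, and SNAP can reasonably saturate on a few hundred genes. But saturating at mediocre accuracy while another predictor improves makes me wonder whether it is learning a systematic error, which more records of the same kind would never dilute.

Redundancy and bad exon coordinates seem unlikely with these validated models. Scoring within curated genes also avoids penalizing correct predictions of unannotated ones. That leaves the flanks. In a compact protozoan genome, 1,000 bases on either side will often run into neighboring genes, and each record annotates only its central locus.

SNAP's training takes unannotated flanking sequence as intergenic. Its intergenic model would therefore learn partly from coding DNA, weakening the contrast that lets it recognize real exons and causing missed or truncated ones even inside curated genes. The contaminated fraction would be about the same in the quarter, half and full sets, giving just this plateau. Record validation would not notice, because each central gene is correct. GlimmerHMM estimates its models through a different procedure and need not suffer equally, so its improvement does not clear the inputs.

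I think the result would more probably reflect contaminated intergenic training than SNAP's true ceiling, though my confidence is moderate until we see how much of the flanks is coding. Before downweighting it, I would trim the flanks to exclude neighbors on either strand, using transcripts, protein matches and long open reading frames, then retrain both predictors on the same subsets and rescore the reserved chromosome. Set the weights for probe design from that comparison, and downweight SNAP only if it still lags.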